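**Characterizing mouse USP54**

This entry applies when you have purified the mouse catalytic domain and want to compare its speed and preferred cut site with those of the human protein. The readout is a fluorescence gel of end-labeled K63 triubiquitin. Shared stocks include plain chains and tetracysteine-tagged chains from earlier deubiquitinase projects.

1. Avoid labeling the tagged stock with FlAsH. It impairs USP54, and equal effects across species cannot be assumed, so dye sensitivity could pass for a species difference.
2. Assemble chains whose proximal ubiquitin has a one-cysteine tail replacing the terminal glycine. This fixes the dye's position.
3. Conjugate TAMRA–maleimide at 1.1 equivalents for one hour at room temperature in PBS, with 1 mM TCEP to keep the cysteine reduced. Quench with 5 mM DTT, then use dialysis and size exclusion to eliminate unattached dye.
4. Establish each enzyme's concentration on plain chains, trying 300 nM against 3 µM substrate first. Tuning it on fluorescent chains could hide inhibition.
5. Compare plain and TAMRA chains in matched Coomassie time courses for both proteins, because one enzyme's tolerance does not prove the other's.
6. Image early samples, since later cuts obscure the first. A fluorescent monomer marks proximal cleavage, and a fluorescent dimer marks distal cleavage.
7. Fit fractional trimer survival to exp(−k_obs·t), comparing species under matching conditions because these rates are only apparent.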